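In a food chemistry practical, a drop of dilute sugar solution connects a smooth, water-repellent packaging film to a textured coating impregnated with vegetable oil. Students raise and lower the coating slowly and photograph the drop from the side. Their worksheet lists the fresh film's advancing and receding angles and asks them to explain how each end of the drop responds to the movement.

**Will the listed angles still apply?**

They may not. Oil can migrate over the drop and, instead of lubricating the film, leave a ridge that grips its edge.

**What would that look like?**

The coated end would do nearly all the sliding. The film end would barely move, sweeping perhaps twice its fresh angle range without levelling off.

**How can students tell?**

They should follow angle and radius at each end, then grow and shrink a drop on the film before and after oil contact. Widening indicates pinning. This check matters because the evidence comes from silicone oil on treated glass.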